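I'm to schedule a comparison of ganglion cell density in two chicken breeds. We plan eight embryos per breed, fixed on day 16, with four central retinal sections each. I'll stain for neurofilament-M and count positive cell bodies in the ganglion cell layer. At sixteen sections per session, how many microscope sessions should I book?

The booking assumes that one stain can tell me what a cell is. That fails whenever other types in the sampled area share the marker and swell the count. CD115 does this in the mouse abdomen, adding apparent dendritic cells to macrophage totals.

Who else could be in my count? In early chick retina, precursors of every neuronal class briefly make neurofilament-M, and some migrate to where ganglion cells lie. Through day 6, I'd need Islet1-positive, Prox1-negative cells instead, removing cholinergic amacrine cells on that last day.

But mine are day 16. Central labelling has narrowed by day 8, and the other types that keep it, horizontal and bullwhip cells, sit in the inner nuclear layer, which I won't be scoring. The ordinary stain will do. That makes 64 sections, so I'll book four sessions.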